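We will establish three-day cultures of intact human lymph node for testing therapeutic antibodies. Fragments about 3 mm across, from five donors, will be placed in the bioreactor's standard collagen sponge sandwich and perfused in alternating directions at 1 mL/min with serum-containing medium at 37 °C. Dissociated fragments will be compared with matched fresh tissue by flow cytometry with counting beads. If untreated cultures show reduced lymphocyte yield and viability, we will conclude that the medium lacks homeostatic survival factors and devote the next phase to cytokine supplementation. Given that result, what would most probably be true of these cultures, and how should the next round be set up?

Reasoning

Would missing survival factors be my first explanation? Isolated lymphocytes do need signals such as IL-7 and BAFF. But intact fragments retain the stroma that makes them, and three days is short. A deficiency is possible, but this result would not establish it.

Could dissociation cause the loss? Fresh tissue gets the same handling, which accounts for much of that. Could the centers become hypoxic? At 3 mm they might, especially if medium flows around them. Perfusion should lessen this, though I cannot exclude it.

Is the sponge only holding the tissue in place? Probably not. It is a porous collagen matrix pressed against cut surfaces. Lymphocytes are motile, loosely held, and able to crawl into collagen. Alternating flow can help carry them into the sponge and onward into the medium. At 1 mL/min, more than four liters pass through the chamber in three days. That could also strip away the local chemokines that retain them.

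Would escape lower viability as well as yield? It could. Live cells migrate, while dead cells tend to remain. The fragment would then contain fewer lymphocytes and a larger dead fraction. Would counting beads expose this? No. They only count what reaches the tube, so cells discarded with the sponge or medium would look like deaths.

My leading expectation is that the sponge and flow have depleted the fragments, with many missing lymphocytes sitting in the scaffold or circuit. I am moderately confident of that, and cytokines would be unlikely to fix it.

I would keep the medium unchanged next round. Compare the standard sandwich with a collagen-free mount that shields the tissue, such as thin agarose embedding, using matched donor fragments. Count live and dead lymphocytes separately in the tissue, support and perfusate. Move to cytokines only if retention improves and survival remains poor.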